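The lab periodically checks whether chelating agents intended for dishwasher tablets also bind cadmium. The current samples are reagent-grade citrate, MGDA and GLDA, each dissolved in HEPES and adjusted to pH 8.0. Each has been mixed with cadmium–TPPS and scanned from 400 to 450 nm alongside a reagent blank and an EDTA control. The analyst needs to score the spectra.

These spectra arise when a chelator strips cadmium from TPPS, moving its absorbance from 432 to 414 nm.

1. Check what the samples contain, because proteins can bind and red-shift the freed dye, which calls for 0.1% SDS. These solutions contain no protein, so use the existing scans.
2. Confirm that EDTA gave a 414 nm peak, since this shows that the reagent responds.
3. Score growth at 414 nm with decline at 432 nm against the blank as cadmium removal.
4. Report unchanged spectra as no competition detected, because weak or slow chelators can escape notice.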